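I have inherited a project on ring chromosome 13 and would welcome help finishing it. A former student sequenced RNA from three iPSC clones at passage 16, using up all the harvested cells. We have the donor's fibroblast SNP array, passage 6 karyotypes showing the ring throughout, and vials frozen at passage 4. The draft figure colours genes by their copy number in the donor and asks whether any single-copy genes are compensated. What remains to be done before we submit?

The colours must remain provisional, because nothing you hold measures copy number at passage 16. An iPSC ring can lose large regions while remaining visible by banding. It can also vanish while the normal homologue doubles, which would make the formerly deleted genes look perfectly compensated.

The decisive fix is to thaw each clone and extract DNA and fresh RNA from one early harvest. Run SNP arrays, compare them with the donor's, and convert calibrated log2 ratios L using C = 2 × 2^L. Test compensation only where C is one within noise. Two copies with chromosome-wide homozygosity indicate isodisomy. These arrays will support the new RNA, but cannot validate the old samples.

Meanwhile, screen the existing reads for runs of low expression with allelic imbalance at donor-heterozygous SNPs. If a fraction f of cells has lost a segment, the ring allele's expected share is (1 − f)/(2 − f), or one third when half are affected. This fallback is unvalidated, so check it against your new paired samples. Never infer dosage from expression levels and then use it to test compensation, because that is circular.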